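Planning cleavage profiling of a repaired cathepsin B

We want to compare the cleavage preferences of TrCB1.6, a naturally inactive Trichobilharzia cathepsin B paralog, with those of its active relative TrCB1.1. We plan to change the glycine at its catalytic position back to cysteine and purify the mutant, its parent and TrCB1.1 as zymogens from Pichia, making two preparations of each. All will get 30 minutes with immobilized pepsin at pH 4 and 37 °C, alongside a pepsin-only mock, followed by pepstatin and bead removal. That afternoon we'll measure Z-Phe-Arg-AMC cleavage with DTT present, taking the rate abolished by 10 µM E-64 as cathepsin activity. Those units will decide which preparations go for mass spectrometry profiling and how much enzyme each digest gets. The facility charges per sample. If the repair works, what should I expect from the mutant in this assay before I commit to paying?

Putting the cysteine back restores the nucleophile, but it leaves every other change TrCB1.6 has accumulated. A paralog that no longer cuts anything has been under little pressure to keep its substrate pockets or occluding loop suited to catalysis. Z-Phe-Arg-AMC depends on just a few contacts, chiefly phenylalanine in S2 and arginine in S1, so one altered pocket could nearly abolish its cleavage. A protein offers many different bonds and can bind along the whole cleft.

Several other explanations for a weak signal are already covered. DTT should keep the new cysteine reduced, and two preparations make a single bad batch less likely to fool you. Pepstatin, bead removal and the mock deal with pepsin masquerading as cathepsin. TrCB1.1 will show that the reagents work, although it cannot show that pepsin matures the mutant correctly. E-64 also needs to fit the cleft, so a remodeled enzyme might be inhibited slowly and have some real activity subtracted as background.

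There is also the question of how much enzyme will be left when you measure it. A successful repair lets the protein cut itself, and an inactive paralog has had little pressure to resist that. Pepstatin and bead removal stop only the pepsin. Thirty minutes at 37 °C followed by a wait could destroy much of the mutant in both preparations.

A working mutant therefore risks scoring near zero for two reasons, because it has decayed and because what remains escapes E-64. Those units could make you reject it or add far too much to a digest.

I would run an activation time course with several points in the first few minutes, assaying each immediately. Compare the total rate with the identically treated parent and mock, and include a protein substrate in case the dipeptide suits it poorly. If both preparations cleave where those controls do not, pay for profiling even if E-64 has little effect. Use enzyme freshly activated for the best time, dosed to give limited digestion comparable to TrCB1.1.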